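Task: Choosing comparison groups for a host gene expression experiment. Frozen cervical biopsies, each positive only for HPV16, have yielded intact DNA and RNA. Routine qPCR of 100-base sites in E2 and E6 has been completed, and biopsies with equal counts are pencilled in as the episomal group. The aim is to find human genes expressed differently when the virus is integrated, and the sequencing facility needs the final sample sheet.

Likely problem: The episomal group may contain integrants, which would blur expression differences. A target loses signal only when a break or deletion interrupts it, so E2 alone overlooks roughly a quarter of integrations.

Remedy: Relabel these biopsies "no E2 disruption detected" and retest before submitting RNA. Cover E1, E2, E4/E5, L2 and L1 with five genotype-specific probe assays of 1–2 kb, leaving minimal gaps. Use an E6/E7 reference of similar length. Run separate reactions with longer extension, individual standard curves and verified efficiencies.

Assign groups from each biopsy's lowest tile-to-reference ratio. Provisionally, values above 0.9 are presumed episomal, 0.1–0.9 mixed, and below 0.1 integrated. Reduce the upper boundary if identically handled intact controls fall below it.

Remaining checks: Flag episomal calls above about 40 viral copies per cell, calculated as twice E6/E7 divided by a single-copy human gene, because episomes can conceal integrants. Sequence junctions in some biopsies from each group, as complete tandem inserts and deleted episomes can still be misassigned.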